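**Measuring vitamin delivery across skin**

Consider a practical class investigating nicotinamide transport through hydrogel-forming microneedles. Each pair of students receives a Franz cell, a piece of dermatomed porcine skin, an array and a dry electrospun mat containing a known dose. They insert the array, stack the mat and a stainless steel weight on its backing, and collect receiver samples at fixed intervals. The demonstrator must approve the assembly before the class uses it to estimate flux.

A hurried assessment might condemn the weight and send the class looking for unnecessary hardware. Weights become unreliable when the donor is flooded with formulation and the backing must be left accessible. Needles under a loose basket may then withdraw before swelling and transfer no drug, which is why liquid reservoirs call for a clamped, rigid grid above a thin spacer. The mat in this exercise is a solid reservoir, and the weight presses through it onto the array. The demonstrator should approve the assembly as it stands.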